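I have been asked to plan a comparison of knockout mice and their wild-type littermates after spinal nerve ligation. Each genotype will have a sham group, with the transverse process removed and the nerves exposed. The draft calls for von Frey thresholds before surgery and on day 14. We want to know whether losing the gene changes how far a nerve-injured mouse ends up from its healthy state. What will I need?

The draft lets shams stand for healthy mice, and thresholds can't justify that. In young male Wistar rats, this sham operation leaves at least some animals hyperalgesic in the operated-side paw at two weeks, with no detectable difference in threshold or weight bearing. Not every lab finds it, and I don't know about mice. But if one genotype stayed sore for longer, I could mistake that for a difference in neuropathic pain.

So above all I need age-matched naive mice of both genotypes, tested on the same days, and a measure of how strongly they react above threshold.

There is a usable rat recipe. Filaments from 0.008 to 100 g go onto the sole in ascending order, five times each, at least 5 s apart. I'll pilot a much lower ceiling for mice and get approval for the repeated painful stimuli.

I'll film at baseline and day 14, coding the videos and hiding the backs so scars can't sway the scorer. No response scores 0, slight leg muscle contraction without movement 1, withdrawal 2, moving the body away 3, and licking or biting the paw 4.

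For each mouse, I'll plot mean score against force and take the area under the curve that lies above both its preoperative threshold force and a score of 1.2. Then I'll subtract its baseline area. The recipe turns decreases into zeros, which inflates even naive means, so I'll keep the signs.

Before unblinding the shams, I'll use naive test-retest variability to fix how much excess would matter. Within each genotype, I'll call shams recovered on this measure only if ligated mice score high and the whole confidence interval for sham minus naive falls below that margin. A higher or inconclusive result means reporting both controls with no claim of recovery.

I'm putting six groups in the breeding request.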